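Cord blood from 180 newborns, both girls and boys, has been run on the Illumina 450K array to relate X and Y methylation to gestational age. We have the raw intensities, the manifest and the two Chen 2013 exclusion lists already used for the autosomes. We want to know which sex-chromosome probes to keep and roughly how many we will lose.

A variant near a probe's 3′ end can alter binding or extension and mimic a methylation change. Exclusion lists come from overlapping probe positions with a variant catalogue, so a probe can be flagged only if its chromosome was represented in that overlap.

The obvious estimate, 11,232 X probes × the array-wide exclusion rate, therefore assumes coverage that may not exist. The real loss on chromosome c is:

loss(c) = number of unique listed probes that the manifest places on c.

For Chen's polymorphic list, this is zero on X and Y, so variant-affected probes stay in. Its cross-reactive companion comes from sequence alignment and covers both, which is why each list needs its own count.

Compute those counts, then choose a recent variant annotation with X entries, ideally covering each probe's last five bases and extension site. At minor allele frequencies above 1%, expect roughly 150–180 X removals and few or none on Y. Remove cross-reactive probes separately. Because girls yield only background on Y, assess Y detection and variability in boys alone. Report each list's version, threshold and removals by chromosome.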